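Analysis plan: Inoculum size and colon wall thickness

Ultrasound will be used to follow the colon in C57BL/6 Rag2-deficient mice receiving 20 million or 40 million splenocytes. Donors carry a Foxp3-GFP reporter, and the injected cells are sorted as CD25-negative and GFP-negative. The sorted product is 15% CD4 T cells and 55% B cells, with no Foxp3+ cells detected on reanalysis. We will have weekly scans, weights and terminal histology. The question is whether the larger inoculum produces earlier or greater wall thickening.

Both arms are expected to develop colitis, and we will analyze them as an ordinary dose comparison.

A 40 million dose can prevent disease when splenocytes are depleted by CD25 alone. In that setting, about 6 million conventional CD4 cells, abundant B cells and leftover CD25−Foxp3+ cells jointly restore regulation. Our upper dose supplies the first two, but the GFP gate removes the third. Because all three are required, there is no reason to lower the dose or remove B cells.

1. We will record viability and post-sort composition for each batch. Multiplying totals by fractions gives planned CD4 doses of 3 million and 6 million.
2. Recipients will be randomized within cages, and both doses will be given from the same preparation on the same day. This keeps microbiota and batch from being confused with dose.
3. Mice will be checked daily from the second week. Inocula lacking Foxp3+ cells can kill before four weeks, so humane endpoints may arrive early.
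4. The primary outcome will be wall thickness, measured blind. A mixed model will include dose, week and their interaction, with random effects for cage and mouse. We will report differences between doses with 95% confidence intervals.
5. Colons will be taken on day 28, or at earlier euthanasia, and scored blind to confirm that thickening reflects inflammation.
6. Animals removed early will contribute all their scans. We will also show time to humane endpoint by arm and repeat the thickness analysis using only visits before the first removal, since losing the sickest mice can hide a difference.

The size of any dose effect is uncertain and may depend on our colony. Similar severity in both arms would be plausible if the lower dose already produces near-maximal disease.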